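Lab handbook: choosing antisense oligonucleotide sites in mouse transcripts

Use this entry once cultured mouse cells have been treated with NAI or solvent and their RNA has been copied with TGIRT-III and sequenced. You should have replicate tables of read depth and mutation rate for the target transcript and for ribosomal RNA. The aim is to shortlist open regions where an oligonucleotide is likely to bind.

Most people would start by putting all bases on one scale and picking the most reactive windows. That can overlook open, adenine-rich sites. Although adenine responds strongly in many SHAPE protocols, it can gain the fewest mutations with NAI and TGIRT-III. Provisionally expect it to be weakest, and leave the other bases unranked.

1. Require at least 1,000 reads per position in both libraries, because sparse counts give unstable rates. Subtract the solvent rate from the treated rate to remove background.
2. Before scaling, plot cumulative distributions of treated and solvent rates by base and condition. Divide the mean increase at A by the mean increase at C, G and U, and compare replicates. This is the key measurement, since there is no standard deficit to look up.
3. Compare the bases at accessible, unpaired positions in the known ribosomal RNA structure. Pairing cannot explain weak adenines there, so a gap points to the assay.
4. Check whether unpaired adenines still score above paired ones. If they do, consider normalizing each base separately. If they do not, leave adenine out of the folding constraints, because rescaling would only magnify noise.
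5. Fold the reference RNA with and without the correction. Keep the change only if agreement with the known structure improves, since a larger signal is not necessarily more accurate.
6. Rank 50-nucleotide windows, because single positions are noisy. When comparing conditions, smooth position-matched log2 reactivity ratios over 10 nucleotides.
7. Repeat the ranking with adenines excluded, because averaging does not remove composition bias. Never reject a site solely for its quiet adenines.

The expectation rests on one plant protocol using first-strand buffer with betaine, and these corrections are untested precautions, so let your own calibration decide. Mutation rates cannot tell you whether adenine is modified less or its adducts are read inefficiently. Do not assume the same ranking for other reagents, enzymes or readouts.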